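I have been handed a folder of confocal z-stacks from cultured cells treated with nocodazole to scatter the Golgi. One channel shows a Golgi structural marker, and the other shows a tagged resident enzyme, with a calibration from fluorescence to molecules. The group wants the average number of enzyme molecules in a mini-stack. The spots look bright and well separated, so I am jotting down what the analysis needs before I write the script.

I should estimate how many mini-stacks each spot contains from its length, and divide by that total. Dispersed stacks can stay paired, and a pair images as one spot. With a paired fraction f, averaging over spots inflates my answer by 1 + f, or 1.5-fold if half are paired, as seems possible in endothelial cells. A median could land in either population, and watershed splitting can miss pairs.

I'll segment the structural channel, leave touching pairs joined, and record each long axis L and background-subtracted integrated enzyme signal. For the single-stack length l, electron microscopy of our cells would be best; 0.6 μm is an endothelial starting value. After correcting lengths for blur, I'll assign n = max(1, round(L/l)) and calculate Σ molecules / Σ n over the same spots in each cell.

Labs differ on pairing, so I need to measure and report our own fraction and confirm a few pairs by super-resolution. They should be about twice as bright as singles; otherwise, I'll report the classes separately. I'll also vary l and the threshold to see how far the answer moves.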